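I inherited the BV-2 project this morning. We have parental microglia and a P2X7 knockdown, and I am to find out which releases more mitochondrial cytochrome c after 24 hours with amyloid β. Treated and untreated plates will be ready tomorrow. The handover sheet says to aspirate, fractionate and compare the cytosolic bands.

A cytosolic band reflects what left the mitochondria minus whatever was then exported or degraded. P2X7 appears to promote cytochrome c loading into microvesicles, so my parental cells could release more yet show less.

I'll compare mitochondrial loss instead, calculating 100 × (1 − treated/untreated) for each line from cytochrome c normalized to stable VDAC. Evidence for export is limited, so I'll look for it whatever LDH shows. That means clearing the medium at 800 × g, pelleting vesicles at 10,000 × g, and checking whether vesicular and cytosolic gains explain the loss.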